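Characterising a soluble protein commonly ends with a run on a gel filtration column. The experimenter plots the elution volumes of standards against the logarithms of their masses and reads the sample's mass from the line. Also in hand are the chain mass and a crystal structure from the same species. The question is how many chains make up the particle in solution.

Elution is governed by hydrodynamic radius, which follows R = a·s·M^(1/3), where M is mass, s is a shape factor and a is roughly constant. Calibration assigns the standards' factor s₀ to everything, so apparent mass = M(s/s₀)³. A radius only about 13% smaller than expected therefore turns six subunits into an apparent four. Dissociation during dilution also lowers the reading, and fast exchange leaves just one peak. Neither an integer nor agreement with the crystal proves the count.

To remove s, measure M directly, preferably by two of native mass spectrometry, mass photometry and multi-angle light scattering. The last averages unresolved species.

M itself can depend on concentration. For dimerisation, Kd = [monomer]²/[dimer], so dilution favours monomers. Measure at several concentrations and times after dilution. Shifting proportions indicate equilibrium, whereas a fixed mixture suggests trapping.

Disulfides escape this dilution effect, and one strain-specific cysteine can create a different assembly. Compare your sequence with the crystallised one, run SDS-PAGE with and without reductant, and remeasure with DTT if linked dimers appear. Report each species with its variant, concentration, buffer and redox state.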